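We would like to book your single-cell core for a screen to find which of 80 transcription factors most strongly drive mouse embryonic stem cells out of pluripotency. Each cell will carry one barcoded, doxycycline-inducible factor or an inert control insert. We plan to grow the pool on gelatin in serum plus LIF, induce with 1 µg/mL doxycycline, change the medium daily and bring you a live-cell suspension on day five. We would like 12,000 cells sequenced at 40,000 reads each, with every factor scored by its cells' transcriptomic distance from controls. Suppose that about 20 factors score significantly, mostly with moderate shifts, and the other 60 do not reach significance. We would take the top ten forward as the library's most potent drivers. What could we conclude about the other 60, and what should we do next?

A non-significant score could mean that a factor does little, or that the cells showing its effect were never sequenced.

Read depth is an unlikely explanation, because 40,000 reads per cell readily resolves exit from pluripotency. Average coverage is also reasonable: 12,000 cells divided among 81 constructs gives about 148 each before filtering. Doxycycline effects are shared by the controls, and 20 hits would show that induction works in general, though not for every insert. Serum and LIF may restrain weak factors, but strong drivers can override them, so this mainly limits the conclusion to those conditions.

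Selection during the five days is not so easily excluded. Undifferentiated embryonic stem cells divide rapidly, whereas differentiating cells often slow down, die in unsuitable medium or detach from gelatin. Daily medium changes discard floating cells, and preparing a live suspension removes more casualties. A factor that forces rapid differentiation could therefore be represented by only a few cells, enriched for those that silenced or barely expressed it. Those survivors would resemble controls.

The score would then favour factors mild enough to leave their cells growing. Mostly moderate shifts would fit that pattern, although they would also fit a library of moderate factors. Endpoint cell counts alone cannot settle the matter without starting abundances, and sequencing more survivors would not recover the missing states.

The only supportable conclusion about the 60 is thus that their recovered cells showed no detectable shift on day five. They could include the strongest drivers, and the top ten could not yet be called the most potent.

The next step, ideally before the booking, is to sequence barcodes from genomic DNA at induction and on days two and five, alongside an uninduced pool. Then profile the induced pool at about 48 hours, with depleted factors well represented, and choose the ten using early shifts together with the day-five results. Depletion alone should not count as a hit, since simple toxicity also causes it, so require loss of pluripotency markers and gain of a lineage programme. Some depleted factors are very likely among the 60, and it is plausible, though much less certain, that several will outrank the original ten.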